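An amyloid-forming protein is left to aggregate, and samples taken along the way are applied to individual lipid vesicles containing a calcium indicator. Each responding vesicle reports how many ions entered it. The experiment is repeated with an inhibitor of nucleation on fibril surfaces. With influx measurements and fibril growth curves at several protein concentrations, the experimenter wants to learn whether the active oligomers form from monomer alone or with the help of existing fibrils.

An oligomer is counted only if it both exists and remains active. Its signal is therefore proportional to fO, where O is abundance and f is the active fraction. An inhibitor can lower either factor.

Abundance follows dO/dt = k₁m^p + k₂m^q·M − k₃O, with free monomer m, fibril mass M and reaction orders p and q. Blocking fibril surfaces lowers k₂ but spares primary production, the first term. Suppression beyond what the fibril kinetics predict therefore suggests a fall in f. A primary product can vanish through such neutralisation while a true secondary product merely declines.

Origin must then come from dependence on M. Separate populations by ions per event, and fit each across all concentrations. A substantial rise before M grows points to the primary term. Adding about 2% seeds supplies M immediately, so secondary products should dominate. A chemically unrelated inhibitor, compared at its own half-time, should spare primary products. To isolate f, add the original inhibitor to preformed aggregates.

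Assign a pathway when these tests agree. Inhibition alone leaves it unresolved.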